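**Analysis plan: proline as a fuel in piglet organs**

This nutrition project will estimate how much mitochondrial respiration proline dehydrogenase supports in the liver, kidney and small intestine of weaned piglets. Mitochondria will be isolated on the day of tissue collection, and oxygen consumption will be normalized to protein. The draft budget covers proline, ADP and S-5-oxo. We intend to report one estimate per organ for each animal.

An inhibitor-sensitive rate reflects an enzyme's contribution only where the inhibitor actually works. In mouse mitochondria, 10 mM S-5-oxo reduces proline respiration in liver but essentially not in kidney, while tetrahydro-2-furoic acid (THFA) reduces both. Using S-5-oxo alone could therefore create a false difference between organs. This knowledge comes from one laboratory and may not transfer to pigs, so every piglet tissue will be validated separately.

THFA will be purchased as the primary inhibitor and tested at 2, 5 and 10 mM. Chambers will contain 2 mM ADP and a fixed 5 mM proline, with no other substrate. Any S-5-oxo runs will include mouse liver mitochondria as a positive control. We will also compare equal inhibitor doses in alamethicin-permeabilized mitochondria, detecting enzyme product with 2-aminobenzaldehyde at 440 nm.

Where enzyme inhibition is confirmed, we will report uninhibited minus THFA-inhibited respiration, noting any residual activity. An organ that responds only to THFA will still count as using proline dehydrogenase. If neither compound inhibits its enzyme, its contribution will be reported as unresolved.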